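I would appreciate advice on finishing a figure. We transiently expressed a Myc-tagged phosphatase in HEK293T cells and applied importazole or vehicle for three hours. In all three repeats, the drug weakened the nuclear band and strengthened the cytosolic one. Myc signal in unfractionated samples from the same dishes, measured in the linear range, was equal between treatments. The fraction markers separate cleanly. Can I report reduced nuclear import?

Yes, the ordinary interpretation holds. Importazole sometimes depletes a transiently expressed protein throughout the cell, which makes nuclear loss exaggerate the transport defect. Labs differ on whether they see this, and the way to find out is to measure total tagged protein. Your unfractionated samples already show that it held steady, so the phosphatase has been redistributed.

Divide nuclear Myc by lamin and cytosolic Myc by GAPDH, plot the paired drug and vehicle values, and report the shift as support for importin β1 dependent import. Show the totals alongside.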